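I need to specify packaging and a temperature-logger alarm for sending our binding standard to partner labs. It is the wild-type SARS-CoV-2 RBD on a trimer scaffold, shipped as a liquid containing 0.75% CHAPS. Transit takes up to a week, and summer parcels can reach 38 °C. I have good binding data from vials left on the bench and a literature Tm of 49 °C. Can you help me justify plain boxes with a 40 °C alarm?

Plan on temperature-controlled packaging with a provisional upper limit of about 25 °C. Your alarm relies on a Tm for protein without detergent. In the liquid you ship, the midpoint is roughly 12 °C lower, near 37 °C. Half the standard or more could unfold in a summer parcel without triggering the logger, and bench storage tells you nothing about that exposure.

Base the written specification on the shipping formulation. Ramp it from 20 to 95 °C while collecting tryptophan emission, and include a detergent-free comparison. On a plot of barycentric mean wavelength, mark where the first transition begins and where it is steepest. Put the limit below the first mark and 10–12 °C below the second.

Next, simulate transit at that limit. Pull vials initially and on days 1, 3 and 7, and test them against −70 °C material. Avoid raising the limit just because heated vials still bind, as they may have refolded.

CHAPS is only the probable explanation, and other proteins respond differently, sometimes gaining stability. Scan your other standards before applying this limit to them.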